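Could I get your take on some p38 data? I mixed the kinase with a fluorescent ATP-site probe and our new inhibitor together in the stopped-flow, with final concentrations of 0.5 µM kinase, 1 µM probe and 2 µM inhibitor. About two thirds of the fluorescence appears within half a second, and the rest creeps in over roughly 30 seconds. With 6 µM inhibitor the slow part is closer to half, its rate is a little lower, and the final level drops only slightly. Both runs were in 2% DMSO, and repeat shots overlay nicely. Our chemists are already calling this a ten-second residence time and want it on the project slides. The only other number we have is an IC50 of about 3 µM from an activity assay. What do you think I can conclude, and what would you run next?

Your chemists may well be about right, but I'd label it provisional. The pattern fits probe and inhibitor racing for free kinase, followed by probe taking over as inhibitor leaves. More inhibitor captures more kinase initially and rebinds more often, giving a larger, slower second phase. That rate also depends on rebinding and probe dissociation, so it isn't the inhibitor's off-rate itself.

First run probe alone in 2% DMSO. If the slow phase remains, two-step probe binding or a slow kinase conformational change is contributing and needs to go in the model.

Then preincubate kinase with inhibitor and mix with excess probe, aiming for final concentrations of 0.2 µM kinase, 1 µM inhibitor and 5, 10 and 20 µM probe. A rate levelling off near 0.1 per second, well below that of probe alone, would justify the slide. If background is too high, try exciting through tryptophan at 280 nm, or use SPR.

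The IC50 can't confirm a residence time. Your amplitudes and rates roughly suggest a Kd of 0.1 to 0.2 µM, which could give a 3 µM IC50 at high ATP, so check the ATP concentration and whether both assays used the same phosphorylation state. The barely changed endpoint then requires a probe Kd in the low nanomolar range, which is worth confirming too.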